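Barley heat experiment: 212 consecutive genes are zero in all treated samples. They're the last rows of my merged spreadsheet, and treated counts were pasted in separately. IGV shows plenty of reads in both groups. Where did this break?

This almost certainly broke at the paste. A block of zeros at the bottom of the sheet, despite reads in IGV, suggests the treated list was 212 rows shorter and the blanks became zeros.

Look up a few of those genes in the original treated count files, and compare row counts with the controls.

- If the counts are there, the copied range or a lookup formula probably stopped short, so you only need to merge again.
- If the files are shorter, they may have been filtered, truncated or counted against another annotation. Recover the complete files or recount.
- If the originals also contain zeros, check whether those genes sit on unplaced contigs whose names differ between the BAM and GTF.

Don't just fill in the last 212 rows. If genes were missing throughout the treated list, everything below the first gap is paired with the wrong ID. Rebuild the matrix in R or Python with a full join on gene ID, leaving missing values as NA, and check that IDs are unique and column totals match the source files.

If the files' history is unclear, run featureCounts on all BAMs together with one GTF matching your barley assembly. Then rerun normalisation and differential expression, since the existing results may be wrong well beyond these genes.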